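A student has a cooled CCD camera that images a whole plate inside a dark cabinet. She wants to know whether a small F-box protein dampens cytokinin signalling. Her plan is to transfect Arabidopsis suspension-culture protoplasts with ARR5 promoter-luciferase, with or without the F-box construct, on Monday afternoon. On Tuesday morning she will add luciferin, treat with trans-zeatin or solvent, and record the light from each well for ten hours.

**When should imaging begin?**

It should begin on Monday, about six hours after transfection. By Tuesday, basal light will be high and most of the induction masked, presumably by accumulated luciferase. This happens in the cells, so the camera is affected just as a plate reader would be. She should add 200 µM luciferin at hour six, add 1 µM zeatin or solvent at hour seven, and image every five minutes until hour seventeen.

**What is missing from her DNA mixture?**

She needs a B-type response regulator, because the endogenous ones appear limiting. With reporter alone, zeatin may add less than a tenth to the integrated light, leaving little to inhibit. Including 1 µg ARR2 plasmid with 3 µg reporter per 200,000 protoplasts enlarges the hormone-specific signal roughly seven- to thirtyfold.

**How should she measure inhibition?**

She should integrate each well's post-treatment light and calculate S = AUC(zeatin) − AUC(mock), where AUC is the area under the curve. Inhibition is 1 − S(ARR2 plus F-box)/S(ARR2). Comparing total brightness would understate it.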